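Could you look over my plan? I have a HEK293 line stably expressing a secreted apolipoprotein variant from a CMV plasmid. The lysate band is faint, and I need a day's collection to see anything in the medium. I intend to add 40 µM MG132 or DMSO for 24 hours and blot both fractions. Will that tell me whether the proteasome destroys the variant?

Not by itself, because CMV does not protect your transcript. Such long, strong treatment can lower the mRNA and weaken both bands severalfold. Steady-state protein is roughly translation rate constant × mRNA / (degradation + secretion rate constants), so losing message can outweigh blocking degradation.

1. Pilot 1–10 µM for 2–8 hours against DMSO. Take the mildest condition that accumulates polyubiquitin while preserving viability and transgene mRNA. Concentrate the medium before extending exposure.
2. Run RT-qPCR for every blotted condition, with DNase, controls without reverse transcriptase, and references that stay stable at equal RNA input. Calculate fold change as 2^(−ΔΔCt).
3. Blot lysate, medium and insoluble pellet.
4. If protein and mRNA both fall, the blot cannot answer your question. Measure turnover with a short chase, and see whether an unrelated reporter in the same vector also loses mRNA.
5. Repeat with epoxomicin. Slower protein loss with both inhibitors in viable cells supports proteasomal degradation.

Evidence for this reversal is narrow, and MG132 sometimes raises CMV expression, so measure the direction in your line.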